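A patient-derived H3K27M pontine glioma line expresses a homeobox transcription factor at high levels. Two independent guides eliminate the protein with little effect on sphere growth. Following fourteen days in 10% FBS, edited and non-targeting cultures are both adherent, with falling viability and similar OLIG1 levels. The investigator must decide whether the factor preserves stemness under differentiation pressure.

The customary two-week harvest would suggest that the factor is dispensable, but it comes before resistant cells have had time to regrow. Instead, maintain one million cells per T25 in serum through the die-off, retaining floating cells, and count re-emerging spheres at weeks four to five. Controls may recover spheres while knockouts make none. For expression analysis, collect spheres apart from the monolayer, since adherent controls can switch the factor off and look like knockouts. Confirm with a pilot that controls regrow spheres, because some lines never do.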